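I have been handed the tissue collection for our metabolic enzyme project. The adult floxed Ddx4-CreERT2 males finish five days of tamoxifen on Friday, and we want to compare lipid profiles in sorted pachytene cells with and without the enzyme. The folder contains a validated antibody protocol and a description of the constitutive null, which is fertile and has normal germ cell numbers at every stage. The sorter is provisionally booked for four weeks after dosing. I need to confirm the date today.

I will keep the four-week booking. That interval allows existing enzyme to decay and lets recombined spermatogonia divide and supply new pachytene cells, so it should give good depletion.

What would make me distrust a wait that long? If spermatocytes needed this enzyme to survive, they might lose it within days and die, with no replacements arriving from arrested precursors. By week four I would mostly be sorting cells that had escaped Cre. For such a gene I would sample every two days from the final injection and take the earliest adequately depleted population.

Here, though, males that never had the enzyme make normal numbers of germ cells at every stage. Deficient cells survive and keep being produced, so escapers have no evident advantage. A series of early collections would spend mice looking for a collapse I have no reason to expect.

I will include tamoxifen-treated littermates lacking Cre and process both groups together. Since recombination varies between animals, I will stain an aliquot from each sort for the enzyme before extracting lipids.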